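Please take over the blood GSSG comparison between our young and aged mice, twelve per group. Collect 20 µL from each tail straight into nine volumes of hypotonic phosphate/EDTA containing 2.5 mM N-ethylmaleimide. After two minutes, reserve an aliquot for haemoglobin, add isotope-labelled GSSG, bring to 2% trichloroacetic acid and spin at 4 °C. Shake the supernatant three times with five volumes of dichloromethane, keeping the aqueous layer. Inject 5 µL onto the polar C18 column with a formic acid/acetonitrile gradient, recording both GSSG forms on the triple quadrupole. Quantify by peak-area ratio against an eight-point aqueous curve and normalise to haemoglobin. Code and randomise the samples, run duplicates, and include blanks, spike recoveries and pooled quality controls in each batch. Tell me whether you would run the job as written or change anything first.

My main concern with blood GSSG is oxidation during handling, because GSH is so abundant that converting even one percent would distort the result. Acidifying haemoglobin promotes that oxidation, so the thiols must be blocked first. Here the blood goes straight into N-ethylmaleimide, hypotonic lysis exposes the cell contents, and EDTA restrains metal catalysis. Near neutral pH, alkylation of GSH should take seconds, making two minutes adequate.

Still, 2.5 mM sounds low, and mouse haemoglobin carries more reactive cysteines than human haemoglobin, so I should check the capacity. The 180 µL of buffer supplies 450 nmol of reagent. As rough estimates, 20 µL of blood contains 20 to 30 nmol of GSH and 45 nmol of haemoglobin tetramer. Four accessible cysteines per tetramer would consume about 180 nmol, with plasma thiols adding little. That leaves around a twofold excess, and GSH reacts faster than most protein thiols. Rapid trapping also limits disulfide exchange, while the reagent inhibits glutathione reductase.

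Dichloromethane removes leftover N-ethylmaleimide, but by then GSH is blocked and the proteins are gone. GSSG is far too polar to follow it into the organic phase. Residual trichloroacetic acid could suppress ionisation or shift retention, yet the labelled standard enters before precipitation and should track those effects and any volume changes. That makes the aqueous curve reasonable, with spike recoveries to check it. At a rough blood concentration of a few micromolar, each injection contains about a picomole, comfortably within reach of a triple quadrupole.

Finally, aged mice may be mildly anaemic, which would bias a result expressed per volume. Most blood glutathione is in red cells, so normalising to haemoglobin sampled from the same lysate before acidification handles that sensibly.

I would run the job as written. The largest risk, artificial oxidation, is dealt with at collection, and the remaining analytical risks are covered by the internal standard and planned controls. I am fairly confident that no change is needed.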